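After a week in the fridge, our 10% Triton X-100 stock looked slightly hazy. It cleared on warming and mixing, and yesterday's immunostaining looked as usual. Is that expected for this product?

Yes, that's normal. Triton X-100 solutions can turn slightly hazy in the cold, and since yours cleared on warming and stained as usual, you can keep using it.

Let it reach room temperature and mix by gentle inversion before pipetting, so that the concentration is uniform. A small working aliquot on the bench saves the wait. Replace the stock only if cloudiness persists at room temperature or you see floating strands, which would suggest microbial growth.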